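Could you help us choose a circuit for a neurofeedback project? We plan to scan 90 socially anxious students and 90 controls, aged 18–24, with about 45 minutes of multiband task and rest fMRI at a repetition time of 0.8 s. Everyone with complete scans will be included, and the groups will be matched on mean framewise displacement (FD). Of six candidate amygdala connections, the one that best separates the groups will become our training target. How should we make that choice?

Before ranking the connections, examine motion more fully than your matching does. In young adults, overall magnitude carries only about half the variance across FD features. Spikiness, frequency content and autocorrelation vary too, so matched groups can still move differently. Whether those dimensions distort connectivity is unsettled, but your whole project will rest on this one contrast.

1. For every run's FD trace, calculate the mean, median, standard deviation, skewness and log maximum. Fit a gamma distribution and keep its shape and log scale.
2. Apply a maximal overlap wavelet transform. Record the fraction of variance at 0.01–0.08 Hz, and the log ratio of variance above 0.08 Hz to variance at 0.005–0.01 Hz.
3. Add the three Hurst estimates from MATLAB's wfbmesti, making twelve features.
4. Average each feature over a student's runs, because the spectral and Hurst values are much less repeatable than the mean. Standardize across students and run principal component analysis.
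5. Inspect the variance explained. Five components capture nearly all of it at a repetition time of 1.5 s. At your 0.8 s, start with five, and keep more if substantial variance remains.
6. Compare the groups on the features and component scores, and test whether these predict your six connections beyond mean FD.
7. Estimate each group difference with mean FD as the only motion covariate, then again with the components added. Report both estimates.

The seventh step matters most for your choice. A difference that shrinks is not necessarily an artifact, since the components could remove real variance related to anxiety, and they have not been shown to remove more bias than mean FD. It is, however, a less secure basis for training.

If no extra associations appear and the estimates hold steady, rank the connections using the mean FD model. Otherwise, choose the strongest connection that holds up in both models, and postpone the choice if none does.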